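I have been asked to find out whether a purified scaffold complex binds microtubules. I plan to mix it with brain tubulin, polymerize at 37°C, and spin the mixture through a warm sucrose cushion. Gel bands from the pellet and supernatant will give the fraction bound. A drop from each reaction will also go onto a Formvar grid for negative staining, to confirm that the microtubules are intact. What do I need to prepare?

Warm tubulin and Formvar make me pause, because microtubules polymerizing at 37°C cling to the hydrophilized film even with no sample on it. That matters when the evidence for binding is a count of particles touching microtubules on a grid. For such a count, I would block the film more thoroughly and compare the complex with latex beads treated the same way.

My binding number, however, comes from the gel. The complex meets the microtubules in a tube, and the material I quantify never touches a grid. Nothing the film does can move protein between supernatant and pellet. In fact, I want microtubules to stay on the film so that I can inspect them.

The ordinary pelleting controls are what I need. I will spin the complex without tubulin to see how much sediments by itself, and run tubulin alone to identify its bands. I will divide the complex's pellet signal by its total signal, then subtract the fraction that pellets without tubulin. I will go ahead with that assay and use plain, unblocked grids for the integrity check.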